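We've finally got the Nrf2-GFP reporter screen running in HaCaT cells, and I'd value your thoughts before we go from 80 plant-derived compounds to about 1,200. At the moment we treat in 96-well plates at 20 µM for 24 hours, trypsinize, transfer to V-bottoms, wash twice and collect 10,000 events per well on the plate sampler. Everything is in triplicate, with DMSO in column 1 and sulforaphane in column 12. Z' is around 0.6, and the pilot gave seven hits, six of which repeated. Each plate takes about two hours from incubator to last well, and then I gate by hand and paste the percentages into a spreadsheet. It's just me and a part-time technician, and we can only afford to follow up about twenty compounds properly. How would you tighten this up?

I'd screen in single wells and put the saved effort into choosing among the hits. A Z' of 0.6 with six of seven repeating supports that, and it cuts 45 plates to 15. Check first that single replicates from your pilot would have recovered those six. Your pilot rate predicts about 90 confirmed hits, so getting down to twenty is the bigger problem.

To speed things up, trypsinize in about 40 µL, quench with 120 µL of PBS containing 5% serum, 2 mM EDTA and a far-red viability dye, and sample directly from the culture plate. Around 3,000 live singlets is plenty. Compare one plate against your current method, since HaCaTs clump, and keep the transfer if the sampler struggles. If you have a plate imager, try that, as it avoids harvesting altogether. Spread controls across the plate, because your layout confounds them with edge effects and reading order.

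Use one gating template for the primary screen and batch export median GFP, percent positive, viability and cell count. Normalize to each plate's controls, repeat plates with Z' below 0.5, and fix the hit rule beforehand, for example at least three robust SDs above DMSO and 20% of the sulforaphane response, with viability above 80%.

Retest the best 80 to 100 in duplicate at 2, 6 and 20 µM, alongside parental HaCaTs without the reporter at the same doses. Many plant compounds fluoresce green, and that artifact repeats perfectly and rises with dose, so run your six current hits on parental cells now. A fluorescent compound can still be a real inducer, so wherever the parental cells shift, set that dose's gate on them and subtract their median from the reporter's on a linear scale before judging the hit. Take about forty survivors into full dose responses and NQO1 and GCLM qPCR.

Choose your twenty on potency, separation from toxicity and chemical diversity, since the brightest hits may just be reactive compounds stressing the cells. Start their follow-up with fresh powder and Nrf2 knockdown.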